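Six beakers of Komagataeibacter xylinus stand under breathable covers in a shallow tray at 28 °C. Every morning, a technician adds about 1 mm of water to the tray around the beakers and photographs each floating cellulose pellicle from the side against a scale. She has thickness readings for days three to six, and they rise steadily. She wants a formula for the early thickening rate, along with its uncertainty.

The usual approach is to fit a line to thickness against time, and its weakness is that it assumes the measured height belongs to one continuous pellicle. We can see whether that holds by considering how a reading arises.

1. The distance from the lowest cellulose surface to the highest is H = C + G + e, where C is the summed thickness of the sheets, G is any liquid between them and e is reading error.

2. Extra sheets and gaps arise when medium added from above submerges a floating pellicle and another grows over it. Even about 1 mm daily can do this. Such cultures need their first pellicle anchored in mesh of roughly 1 mm aperture at the initial liquid level.

3. Here the water goes into the surrounding tray, where it keeps the air humid. Nothing is poured onto the pellicles. Each beaker is an ordinary unfed culture with one sheet, so G = 0 and no anchor or correction is needed.

4. Over a short period of steady growth, C is approximately a + bt, where t is the day and b is the thickening rate. Thus H = a + bt + e, and the ordinary line fit applies.

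5. Minimising the squared errors gives b = Σ(t − mean t)(H − mean H) / Σ(t − mean t)². The centred days are −1.5, −0.5, 0.5 and 1.5, and their squares sum to 5. With thickness in millimetres, the rate is therefore b = (3H₆ + H₅ − H₄ − 3H₃) / 10 millimetres per day.

6. The beakers are the independent units, so calculate b for each one. Report the mean of the six slopes with a 95% confidence interval of ±2.57s/√6, where s is their sample standard deviation.

7. Plot the residuals to check for curvature, and quote the rate for days three to six only. Unfed pellicles stall after about a week, so the line should not be extended to later times.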